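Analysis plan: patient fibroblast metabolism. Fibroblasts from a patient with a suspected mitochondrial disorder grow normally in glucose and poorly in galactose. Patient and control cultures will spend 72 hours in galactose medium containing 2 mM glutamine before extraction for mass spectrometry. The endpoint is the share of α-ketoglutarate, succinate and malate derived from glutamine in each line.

We will replace the medium's glutamine with [U-¹³C₅]glutamine, keeping its concentration unchanged and using dialyzed serum. Glutamine tracing disappoints in galactose cultures when the target is serine synthesis, because little label reaches 3-phosphoglycerate; a short labeled-glucose pulse helps there. Our targets lie in the TCA cycle, which glutamine feeds directly, so ordinary tracing applies. We will sample several times to confirm a labeling plateau, correct for natural abundance, and compare full isotopologue distributions between lines, including M+5 α-ketoglutarate and M+4 succinate and malate.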